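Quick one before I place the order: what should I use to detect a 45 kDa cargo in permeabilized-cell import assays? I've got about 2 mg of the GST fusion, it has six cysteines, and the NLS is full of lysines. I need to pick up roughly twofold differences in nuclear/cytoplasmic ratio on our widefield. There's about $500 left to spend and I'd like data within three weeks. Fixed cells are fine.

Order an Alexa Fluor 488 maleimide, 1 mg, which should fit your budget. Labeling cysteines spares the NLS lysines that an NHS ester would attack, and widefield is adequate for twofold differences.

1. Exchange 0.5 mg of protein into thiol-free HEPES buffer at pH 7.2, removing all DTT and glutathione.
2. Add about two dye molecules per protein monomer for an hour at room temperature in the dark. Aim for roughly one attached dye, since heavy labeling encourages sticking.
3. Quench with DTT, desalt thoroughly and spin. Order desalting columns too if you have none.
4. Test at 0.25 to 0.5 µM, with a control lacking transport factors. Fix in formaldehyde, keep exposures constant and subtract background before taking ratios. If cytoplasmic sticking flattens the ratio, 0.01% Triton X-100 or 1% BSA in the import mix may help. With Triton, check that nuclei still exclude a cargo-sized dextran.

Choose anti-GST immunofluorescence instead if those cysteines bind zinc or are otherwise needed for folding. It is also the fallback if labeling precipitates the protein, and you'll have 1.5 mg left for it.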